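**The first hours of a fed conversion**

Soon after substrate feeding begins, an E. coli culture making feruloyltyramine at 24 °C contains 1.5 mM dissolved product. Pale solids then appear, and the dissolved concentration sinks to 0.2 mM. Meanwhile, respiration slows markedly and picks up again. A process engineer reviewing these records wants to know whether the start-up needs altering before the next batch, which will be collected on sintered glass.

This sequence should be left alone. Allow supersaturation to build and release itself, then vacuum-filter the freshly harvested broth through a 16–40 µm frit. Adding seed, whether purified or crude, is tempting because it removes the concentration spike. However, the cells still slow temporarily, the final titer is no higher, and the filter tends to block. Lower supersaturation does not guarantee a more filterable solid. Support for this advice is qualitative, and small or late seed doses remain untested, so compare their filtration time and recovery with an unseeded batch before adopting them.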